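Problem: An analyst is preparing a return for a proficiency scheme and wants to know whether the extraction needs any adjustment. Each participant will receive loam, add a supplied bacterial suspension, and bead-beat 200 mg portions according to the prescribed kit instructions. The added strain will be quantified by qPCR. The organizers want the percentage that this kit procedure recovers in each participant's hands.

Bead-beating soil whole is standard, but on average it recovers less intracellular DNA from newly added bacteria than washing the cells off, pelleting them and lysing them with the solids returned. That matters when yield is the goal. The advantage varies by laboratory, so anyone seeking it should first compare native 16S yields against washed soil lysed whole.

Here, however, the prescribed procedure's own recovery is the quantity being measured. Adding a separation step would answer a different question. Follow the kit instructions unchanged, and report the percentage you obtain.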